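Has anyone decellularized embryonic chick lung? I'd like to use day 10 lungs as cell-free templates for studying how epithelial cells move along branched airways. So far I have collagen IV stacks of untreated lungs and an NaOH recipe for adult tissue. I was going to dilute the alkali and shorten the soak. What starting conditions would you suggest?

Add a stabilizing step first. Embryonic matrix can fold in on itself even with mild alkali, probably because it loses the support of its cells. You could retain collagen IV and still lose your airways.

Immediately after dissection, shake the lungs for 5 minutes at room temperature in fresh 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, without Tris or EDTA. This crosslinks the matrix while leaving cells removable, provided it precedes any lysis.

Then try acetone for 30 minutes with one change, 10 mM NaOH just until clear, and roughly 500 U of DNase I for 30 minutes at 37°C. Keep shaking, and follow every treatment with ultrapure water rinses. Finish with three days in PBS plus penicillin and streptomycin, then 4 hours in medium.

These conditions rest on qualitative imaging of mouse pancreas, so validate them in lung. Vary EDC dose and time, including none, and compare with your native stacks. Choose the mildest treatment giving open airways and continuous collagen IV without residual nuclei, cytoplasm or E-cadherin.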